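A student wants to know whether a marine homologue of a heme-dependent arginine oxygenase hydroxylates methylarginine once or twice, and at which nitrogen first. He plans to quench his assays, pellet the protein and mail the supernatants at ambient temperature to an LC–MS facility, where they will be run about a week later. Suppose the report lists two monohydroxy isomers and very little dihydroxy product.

1. What would be wrong with quickly reporting an unselective enzyme that mostly stops after one hydroxylation?

It could credit the enzyme with changes that occurred in the mail. With arginine as substrate, a week at room temperature eliminates the dihydroxy product and raises the monohydroxy signal, in all likelihood through uncatalyzed decomposition. He should anticipate something similar with methylarginine and test for it.

2. How should he test for it?

He should run the assay at the facility, add an internal standard to the protein-free supernatant and seal replicates. He then measures each isomer and the dihydroxy product right away, after one assay duration and after a week at room temperature. A substrate-only control is no substitute, having no product to decay.

3. Suppose the minor isomer grows during the week as the dihydroxy product falls. What would overturn decomposition as the leading explanation for its fresh level?

Too little growth over one assay duration would count against it, and finding that isomer before any dihydroxy product forms should persuade him that it is made directly. He should leave its origin unassigned until he has those measurements.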